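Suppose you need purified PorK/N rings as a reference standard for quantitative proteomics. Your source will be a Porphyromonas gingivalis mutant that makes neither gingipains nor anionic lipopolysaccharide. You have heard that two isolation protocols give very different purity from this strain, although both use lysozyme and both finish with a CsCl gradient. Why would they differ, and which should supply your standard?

**1. How do the products differ?**

The type III needle-complex protocol adds lysozyme before lysis and leaves PorK and PorN as minor components among OmpA-like proteins. Under the protocol that digests after detergent lysis, PorK and PorN dominate their fraction.

**2. What explains the difference?**

The cause has not been settled. The main contaminants share a peptidoglycan-binding domain, so leftover wall probably ties them into large particles. Lysis might give lysozyme better access, or the warm wash in detergent, salt and EDTA might do the cleaning. Keeping both digest and wash covers either possibility.

**3. How should you make the standard?**

Lyse on ice with 1% dodecyl maltoside (DDM), clarify, and pellet at 142,000 × g for 40 min. Resuspend in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA and protease inhibitors. Digest with 0.5 mg/mL lysozyme for 15 min at 37 °C, then pellet again before the gradient. Some contaminants migrate close to PorK and PorN, so choose the fraction for your standard by mass spectrometry.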